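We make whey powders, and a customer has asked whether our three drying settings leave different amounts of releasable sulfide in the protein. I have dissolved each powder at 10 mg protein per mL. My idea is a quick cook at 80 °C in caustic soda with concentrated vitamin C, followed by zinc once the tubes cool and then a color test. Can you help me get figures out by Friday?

Those figures would probably understate all three powders. Concentrated vitamin C sharply lowers sulfide yield from albumin in caustic soda at 80 °C, late zinc forfeits around 80% of the signal, and a quick cook may leave release unfinished.

Omit the vitamin C and put no other reductant in its place, as the alkali is sufficient. Mix 50 µL of whey solution with 100 µL of 0.4 M trisodium phosphate, which repeats better than caustic soda. Add 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate, then cap and give it 45 minutes of shaking at 95 °C. Collect and wash the pellet, run the methylene blue reaction, and read at 663 nm. Carry blanks and sulfide standards through the same steps.

These conditions come from albumin, so spend your first day confirming a time plateau and albumin spike recovery in whey. Give the customer µmol of alkali-labile sulfur per gram of protein, explaining that it compares similar powders and includes sulfur from ordinary disulfides.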